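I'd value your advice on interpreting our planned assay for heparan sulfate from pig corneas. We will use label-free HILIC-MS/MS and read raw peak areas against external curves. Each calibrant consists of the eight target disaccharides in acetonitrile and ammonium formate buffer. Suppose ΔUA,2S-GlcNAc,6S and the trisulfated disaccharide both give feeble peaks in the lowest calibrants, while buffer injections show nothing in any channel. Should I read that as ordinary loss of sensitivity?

Your calibrants contain no internal standard, and that decides where to look. In versions of this assay spiked with a structural analogue, ΔUA,2S-GlcNAc,6S can become unmeasurable earlier than the rest, even the trisulfated species. The spike is the suspected source of background there, so one first compares plain solvent with a spike-only blank. You have no spike to add signal or suppress ions, and your empty buffer traces give no sign of carry-over or contamination.

So yes, the usual suspects are the right ones: sulfate loss, adducts, adsorption and poor ionisation.

Acquire full scans of a stronger calibrant and look under each affected peak for desulfated ions and sodium adducts. If sulfate loss is prominent, try a gentler source. If adducts dominate, reduce sodium from glassware and reagents. Compare a fresh low calibrant with one left standing in its vial to look for adsorption, and then tune the spray.

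Treat the result as a normal sensitivity problem, make those adjustments, and set each disaccharide's limit from the repeated external curve.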